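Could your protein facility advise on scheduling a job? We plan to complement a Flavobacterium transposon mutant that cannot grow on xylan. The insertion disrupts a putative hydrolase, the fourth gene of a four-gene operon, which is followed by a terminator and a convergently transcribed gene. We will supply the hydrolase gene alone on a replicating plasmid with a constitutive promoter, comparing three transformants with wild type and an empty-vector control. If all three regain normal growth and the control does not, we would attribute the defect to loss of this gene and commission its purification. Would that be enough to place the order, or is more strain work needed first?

The main concern with a transposon mutant is that the phenotype comes from something besides the disrupted gene. A polar effect is unlikely here, because the hydrolase is last in its operon, followed by a terminator and a convergent gene. The insertion could still destabilize the upstream transcript or disturb that neighbor, but supplying the hydrolase alone would not be expected to repair either defect. The same reasoning applies to an unrelated mutation elsewhere in the chromosome.

Growth might also return for the wrong reason. Reversion or a spontaneous suppressor is very unlikely to appear in all three transformants while sparing the empty-vector control, which also accounts for effects of the plasmid and selection. Constitutive expression could in principle let an enzyme bypass a different defect. However, that would require the insertion to lie in the very gene that rescues growth while causing the phenotype by another route, and nothing described points to such a coincidence.

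Poor expression, faulty export or plasmid instability could hide true complementation, but those would matter only if rescue failed. Normal growth would show that enough functional protein is made and reaches the place where it is needed.

Rescue would not establish that the protein cleaves xylan itself, since it might act on oligosaccharides or side groups. That is a question for the purified enzyme, and further strain construction is not needed before asking it.

The stated result would be enough to attribute the defect to loss of this gene with high confidence. Once it is in hand, place the purification order as planned.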